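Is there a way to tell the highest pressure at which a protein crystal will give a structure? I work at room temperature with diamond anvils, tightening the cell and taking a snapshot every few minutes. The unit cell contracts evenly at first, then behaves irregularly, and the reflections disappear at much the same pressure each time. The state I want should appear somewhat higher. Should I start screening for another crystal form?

First try resting a new crystal overnight at about two-thirds of the pressure where the reflections disappear. Your present procedure may reveal only half the accessible range, or less. If a conformational change sets in there, hurried molecules probably end up in a patchwork of states, because switching together is slow.

Use a crystal already stabilized in the medium, and choose the resting point from your own volume curve, within its straight portion. Solution measurements are a poor guide because crystal contacts shift the equilibrium. Wait 12–16 hours, tolerating some fading of the pattern. Then verify the pressure, raise it in stages to your goal, and collect when pressure and lattice dimensions are stable. A kink or jump in the volume curve is the sign of a transition.

Do not bank on gentler tightening or on healing at the final pressure, as neither is known to work. The overnight rest itself has a slim evidence base, so vary its length and pressure on spare crystals. If nothing survives, unfolding or incompatible packing may be responsible, and screening could address the latter.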